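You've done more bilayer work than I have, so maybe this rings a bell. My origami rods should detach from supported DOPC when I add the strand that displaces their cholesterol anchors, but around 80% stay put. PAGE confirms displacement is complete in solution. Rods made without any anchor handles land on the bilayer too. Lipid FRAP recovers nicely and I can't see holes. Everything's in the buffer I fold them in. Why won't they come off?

Most likely the magnesium in your folding buffer is holding them down. Divalent ions bridge DNA to PC headgroups, which explains why rods without handles land too.

After forming the bilayer, exchange into buffer with about 1 to 2 mM MgCl2 and 150 to 300 mM NaCl, keeping the surface wet. Sodium weakens the bridging and helps stabilise the rods, but check on a gel that they survive. Choose conditions where handle-free rods wash off and anchored ones stay, then add the displacing strand and rinse.

If bare rods still stick, include about 5 mol% DOPG or a little PEG-lipid, or try magnesium-free buffer with about 500 mM NaCl throughout. That doesn't suit every origami, so confirm by AFM or TEM that yours stay folded. If only anchored rods remain, the toehold is probably hidden against the membrane, so try around 1 µM displacer for longer, then add a spacer.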